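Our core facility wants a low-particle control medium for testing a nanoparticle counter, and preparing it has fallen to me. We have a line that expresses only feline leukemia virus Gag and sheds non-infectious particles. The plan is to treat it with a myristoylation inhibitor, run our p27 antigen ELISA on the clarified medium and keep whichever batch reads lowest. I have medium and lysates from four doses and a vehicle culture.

The lowest p27 reading might belong to the batch with the most particles. This inhibitor blocks assembly, but unassembled Gag may still escape as soluble antigen, which the kit also counts. HIV-1 Gag in macrophage-like cells can give around triple the total signal with no detectable particles. That evidence is limited, so I must check how this Gag behaves.

First I will confirm which doses reduce clickable myristate labeling while sparing viability, because dead cells leak Gag. I will clear each batch at 3,000 g for 10 minutes and set aside some for total p27. A measured portion goes through 20% sucrose at about 120,000 g for an hour at 4°C. Then I will blot equal shares of the pellets and express total, pelleted and cellular Gag relative to vehicle.

I will choose the batch with the least pelleted Gag, however high its ELISA reads. Spiking it with vehicle medium should restore the band and show that the spin worked. Its label will say "depleted of Gag particles", since cellular vesicles may remain.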